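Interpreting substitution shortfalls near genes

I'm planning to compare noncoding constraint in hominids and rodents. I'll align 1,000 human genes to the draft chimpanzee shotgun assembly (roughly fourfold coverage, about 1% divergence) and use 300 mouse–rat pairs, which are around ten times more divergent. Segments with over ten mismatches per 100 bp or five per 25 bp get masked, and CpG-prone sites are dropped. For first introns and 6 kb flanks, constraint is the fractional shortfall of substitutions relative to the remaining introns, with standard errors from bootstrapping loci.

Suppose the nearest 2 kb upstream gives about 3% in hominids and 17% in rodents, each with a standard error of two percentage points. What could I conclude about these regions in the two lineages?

The gap is 14 percentage points with a standard error of about 2.8, so it is roughly five standard errors from zero. The approximate 95% intervals are −1% to 7% in hominids and 13% to 21% in rodents.

With only 1% divergence, it is worth asking whether errors in the draft chimpanzee sequence could flatten the hominid signal. Errors add false substitutions to both the upstream regions and the reference introns, shrinking the shortfall in proportion to their share of all mismatches. To turn 17% into 3%, they would have to make up over 80% of the mismatches, leaving true human–chimpanzee divergence below 0.2%, far under its known value. Even a rough allowance of one error per thousand bases would only reduce 17% to about 15%, or mean that your 3% was really about 3.3%. Draft quality therefore cannot account for the gap.

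You could conclude that, measured against each lineage's own introns, the nearest 2 kb upstream is substantially less constrained in hominids. Selection removes about one in six mutations at the analysed sites in rodents, whereas the hominid figure is indistinguishable from zero and probably no more than about one in fourteen. These regions can still be functional in hominids, and the pattern fits less effective selection against mildly harmful regulatory mutations in their smaller populations.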